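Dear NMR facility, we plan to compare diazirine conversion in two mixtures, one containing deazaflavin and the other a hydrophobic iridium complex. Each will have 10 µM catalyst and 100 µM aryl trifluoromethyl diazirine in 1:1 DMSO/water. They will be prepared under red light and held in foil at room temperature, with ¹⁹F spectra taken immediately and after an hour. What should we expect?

Two unlike catalysts in one solvent always make me pause, since a medium that suits one can depress the other's performance. With this pair, excited deazaflavin can turn DMSO into dimethyl sulfone and decompose faster, which is why its activity is better measured in buffer containing only stock carryover.

That reaction needs light that the catalyst absorbs, however. Deazaflavin doesn't absorb red light, and your samples will spend the hour wrapped up. Neither catalyst will be excited, so expect essentially no conversion in either tube.

Send them in 1:1 DMSO/water as planned, with your usual internal standard. The diazirine signal near −64.2 ppm should keep the same relative integral in both spectra.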